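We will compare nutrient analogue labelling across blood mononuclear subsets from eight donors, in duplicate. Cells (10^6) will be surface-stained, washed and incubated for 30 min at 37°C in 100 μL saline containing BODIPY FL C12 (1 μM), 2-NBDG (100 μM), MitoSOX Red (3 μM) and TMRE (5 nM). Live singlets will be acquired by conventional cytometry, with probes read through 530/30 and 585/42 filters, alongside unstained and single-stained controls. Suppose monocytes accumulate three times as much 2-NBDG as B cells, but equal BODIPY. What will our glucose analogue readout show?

Imagine finishing with monocytes and B cells looking nearly alike for glucose analogue labelling, although every single-stained control gave a clean signal. Working backwards, the vulnerable step is assigning the green light to a probe. BODIPY FL emits near 510 nm and 2-NBDG near 540 nm, and both are excited at 488 nm and collected through 530/30. Each looks fine alone, but in the mixture the detector adds them.

Compensation cannot rescue this arrangement. Although 2-NBDG spills further into 585/42, that channel also receives TMRE and MitoSOX, leaving four unknowns and two measurements. Chemical interference between the probes is a much smaller concern, and the problem arises without it.

The size of the distortion depends on the two green contributions. If B cells give one unit of 2-NBDG signal and monocytes three, adding one unit of BODIPY to each reduces the ratio to 2. Adding ten reduces it to 13/11, or about 1.2. To preserve even a 2.7-fold difference, BODIPY would have to contribute less than about a fifth of the B cells' 2-NBDG signal. That is unlikely despite your hundredfold excess of 2-NBDG, because NBD is a weak fluorophore, while BODIPY FL C12 is bright and concentrates in cellular lipids. BODIPY will probably dominate.

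Your supposed glucose readout will therefore show combined green fluorescence, with the threefold difference strongly compressed and the subsets probably looking nearly equal. Put 2-NBDG and BODIPY FL C12 in separate tubes, and separate TMRE from MitoSOX too. Two compensated panels with one green and one orange probe each would work, as would four single-probe tubes. If your 2-NBDG-only control also carries the subset markers, it should reveal the threefold difference that the mixture hides.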